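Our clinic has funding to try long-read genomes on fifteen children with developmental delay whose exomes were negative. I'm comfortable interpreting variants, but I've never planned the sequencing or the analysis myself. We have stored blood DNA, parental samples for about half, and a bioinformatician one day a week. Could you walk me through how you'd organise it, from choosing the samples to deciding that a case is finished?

I'd outsource sequencing and primary analysis, saving your bioinformatician for filtering. Reanalyse the exomes first, and check that microarray and fragile X testing are done. Favour children with severe or syndromic presentations, one hit in a recessive gene, or both parents available. Confirm that consent covers genomes and incidental findings.

Have the provider check the stored DNA, aiming for about 3 µg with most fragments above 20 to 30 kb, and rebleed if it is degraded. Order 30× PacBio HiFi with methylation, or nanopore if longer reads matter most. Sequence trios where affordable, since inheritance greatly reduces the candidates, and otherwise keep parental DNA for targeted testing. Send three cases first.

Ask for PacBio's HiFi WGS workflow or Nanopore's wf-human-variation on GRCh38, with phased BAMs, small variants, structural and copy number variants, repeats and methylation. Check identity against the exomes. Filter structural variants against long-read controls such as CoLoRSdb and your own cohort, because short-read databases miss many common ones. Prioritise by HPO terms, review imprinted loci, inspect candidates in IGV, and confirm reportable findings in an accredited laboratory.

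Default Sniffles calls can miss large deletions and gains, so test whichever pipeline you use on known positives. Before calling a child with one recessive hit a carrier, plot depth across the gene and a few megabases either side. With Sniffles, also rerun with `--long-del-coverage 1.5`, checking new calls against depth and junction reads.

Call a case finished when coverage is adequate, every variant class has been reviewed, including copy number from depth, and your team has recorded it as solved, candidate or negative. Expect perhaps one to three diagnoses, submit candidates to GeneMatcher, and reanalyse in 18 months.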